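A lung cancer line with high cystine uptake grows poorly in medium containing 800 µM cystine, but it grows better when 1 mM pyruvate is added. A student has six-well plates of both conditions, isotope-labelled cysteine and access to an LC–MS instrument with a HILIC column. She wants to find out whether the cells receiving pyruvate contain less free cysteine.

**1. The usual approach, capping with N-ethylmaleimide (NEM), could miss a decrease entirely. Why?**

Pyruvate binds cysteine reversibly as 2-methyl-2,4-thiazolidine dicarboxylate (2MTDC). Even 0.5 mM NEM pulls cysteine back out, so Cys–NEM counts free and bound cysteine together.

**2. What should she do instead?**

She should extract without NEM and measure 1DC and 3GC, the irreversible conjugates that cysteine forms in living cells with dihydroxyacetone phosphate and glyceraldehyde-3-phosphate.

- Assign parallel wells to plain extraction, NEM extraction and cell volume measurement.
- Make standards by incubating 2.5 mM labelled cysteine with each triose phosphate separately, at 1 mM, for one hour at 37°C. Quench with ten volumes of NEM solvent (80% methanol, 0.5 mM NEM, 2 mM ammonium formate, pH 7).
- Wash cells twice with ice-cold saline. Scrape into 500 µL of plain 80% methanol, or NEM solvent for the capped wells.
- Spin at 17,000 × g for five minutes at 4°C and vacuum-dry 350 µL of supernatant.
- Redissolve in 40 µL of 80% methanol per µL of cell volume, vortex and spin again.
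- Spike standards equally, keeping an unspiked aliquot for 2MTDC because they carry NEM.
- Run HILIC, monitoring both conjugates at m/z 192.0336 and 2MTDC at 190.0180 (negative mode), and Cys–NEM at 247.0747 (positive mode). Match retention and fragmentation to the standards, since carboxyethylcysteine is isomeric.
- Divide each conjugate's area by its standard's, and calculate fold changes against controls.

**3. What would support sequestration?**

The conjugates would fall and 2MTDC would rise, with Cys–NEM undiminished. She must exclude shifts in triose phosphates and in conjugate export to the medium. The conjugates accumulate over time, so they give no concentrations and may miss rapid changes. Evidence for them is limited and indirect, so she should confirm that they rise across 50–800 µM cystine and fall with 0.5 µM erastin.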